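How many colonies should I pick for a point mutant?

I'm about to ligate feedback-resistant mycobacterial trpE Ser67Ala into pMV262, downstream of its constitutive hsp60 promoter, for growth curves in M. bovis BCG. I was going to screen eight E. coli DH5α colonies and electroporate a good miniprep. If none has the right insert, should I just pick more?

Skip DH5α. That exact construct consistently fails to clone there, even though wild-type trpE clones, so more picking is a poor investment. Electroporating the ligation itself into BCG gives correct clones.

Have competent BCG ready, dephosphorylate your cut vector, ligate, desalt and pulse. Let the cells recover without antibiotic, then spread everything on 7H11 with 25 µg/mL kanamycin and allow three weeks at 37°C. Run colony PCR across the vector-insert junctions, since internal primers also detect chromosomal trpE. Confirm by digestion and sequencing, then start your growth curves.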